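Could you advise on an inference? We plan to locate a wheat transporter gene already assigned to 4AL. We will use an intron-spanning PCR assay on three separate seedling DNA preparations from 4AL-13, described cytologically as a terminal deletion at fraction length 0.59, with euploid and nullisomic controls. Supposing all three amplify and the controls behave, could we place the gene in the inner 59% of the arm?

Your inference depends on a standard material being blank where you haven't examined it. Whatever such a material already contains will turn up in the assay, looking like an answer. Biochemists meet this when a supposedly phosphate-free protein from E. coli arrives phosphorylated, probably by bacterial kinases, and the enzyme under test is credited with the work.

Your presumed blank is the outer arm, and your equivalent of that old phosphate is leftover distal DNA. Line 4AL-13 does carry some: a segment from beyond roughly 0.85 that banding misses. A gene there would amplify from all three preparations, and you would seek flanking markers in the wrong region. The result would show only that the line contains your target.

For a gene that matters, run the whole deletion series. Call it proximal only if the lines with more distal breakpoints are positive as well. If they lose it while 4AL-13 keeps it, suspect the fragment and locate the gene from the other lines. Use marker patterns across the panel to establish their contents and order, since published fraction lengths can mislead on both, and check a genome assembly before choosing flanking markers.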